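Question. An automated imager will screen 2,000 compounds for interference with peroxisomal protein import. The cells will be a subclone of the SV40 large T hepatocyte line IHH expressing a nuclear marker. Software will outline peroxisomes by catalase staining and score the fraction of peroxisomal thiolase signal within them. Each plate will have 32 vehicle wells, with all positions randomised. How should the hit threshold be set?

Model answer. Edge effects come to mind first, but randomised positions keep them from systematically favouring controls or compounds. More important, a threshold measures departure from untreated cells, which are presumed to perform the process. Seeing an organelle by one import pathway does not establish that another works. If the scored pathway is already blocked, the controls themselves have the phenotype being sought.

Catalase uses peroxisomal targeting signal 1, so the software will find convincing outlines. Thiolase uses signal 2 (PTS2), whose receptor, PEX7, is missing from IHH. A subclone should be presumed to inherit this until tested. Vehicle wells would then score at background, any cutoff would select noise, and real PTS2 inhibitors would be missed. Normal β-oxidation would offer no reassurance, because IHH retains it while being markedly deficient in α-oxidation and plasmalogens.

Before setting a threshold, stain the subclone beside HepG2 and, ideally, known PEX7-deficient cells. Diffuse thiolase with punctate catalase indicates a selective block, which an immunoblot showing only thiolase precursor would support. Unless the subclone proves competent, screen in HepG2. Set the cutoff from its vehicle wells, for example three standard deviations below their mean, and check that deficient cells fall well beyond it. Follow up effects on plasmalogens in control skin fibroblasts, using HepG2 only after comparison with them, since its levels can be very low.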